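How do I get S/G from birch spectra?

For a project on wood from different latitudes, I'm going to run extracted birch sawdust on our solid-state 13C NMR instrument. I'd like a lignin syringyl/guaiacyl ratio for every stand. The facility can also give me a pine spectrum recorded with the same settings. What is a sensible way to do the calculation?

I'd start with peak fitting. Subtracting that pine spectrum is tempting, but in poplar it cuts S/G to around half of what HSQC NMR gives and shrinks differences between samples. Put peaks at 153 ppm (S), 148.5 and 146.5 ppm (both G). Tune them on one typical spectrum, then allow only their amplitudes to change. Your ratio is S area divided by summed G area.

Labs report mixed results, and yours is birch, so calculate a few contrasting stands each way. If the numbers line up, carry on fitting. If they don't, run HSQC on those and go with the closer calculation.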